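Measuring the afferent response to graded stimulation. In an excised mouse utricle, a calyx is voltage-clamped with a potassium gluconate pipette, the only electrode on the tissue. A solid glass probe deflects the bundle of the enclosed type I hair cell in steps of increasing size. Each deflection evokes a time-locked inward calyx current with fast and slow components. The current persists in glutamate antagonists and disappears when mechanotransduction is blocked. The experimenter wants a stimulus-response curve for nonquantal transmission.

Average the sweeps at each deflection, subtract the baseline, and plot the fast and slow amplitudes against displacement, reading them as nonquantal transmission. Similar currents need further validation when the hair cell is driven through a K+-filled pipette, because after seal loss, depolarizing commands can eject K+ straight onto the calyx. Here a solid probe supplies the stimulus, so there is no presynaptic pipette to eject anything. The response also requires working transduction channels, which ties it to the hair cell. The usual checks of calyx access resistance and stability suffice.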